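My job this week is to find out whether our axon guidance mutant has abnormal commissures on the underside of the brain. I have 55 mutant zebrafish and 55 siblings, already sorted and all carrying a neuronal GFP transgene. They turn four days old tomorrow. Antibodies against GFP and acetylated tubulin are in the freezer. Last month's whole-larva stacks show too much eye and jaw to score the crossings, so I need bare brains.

Ordinarily I would use paraformaldehyde and forceps, but 110 dissections come to around nine hours. It makes more sense to fix in trichloroacetic acid (TCA), so that collagenase can do the separating. I have to commit tomorrow, as I cannot expect the digestion to work after paraformaldehyde.

Each genotype will be anesthetized and go into 2% TCA in PBS with 1% Triton X-100, overnight at 4°C. I will wash in the same buffer without acid, then rock in 1 mg/mL collagenase in PBS until the bodies start giving way, for 20 minutes at most. After more washes, a gentle swirl in a dish should leave brains ready for blocking and both antibodies.

My worry is that overdigestion could mimic a guidance defect, and I have no recovery figures to lean on. I will therefore try spare siblings at 10, 15 and 20 minutes, counting whole brains and confirming continuous commissures. I will score only antibody fluorescence, because TCA leaves poor bright-field detail. Any extra marker will need a paraformaldehyde control.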